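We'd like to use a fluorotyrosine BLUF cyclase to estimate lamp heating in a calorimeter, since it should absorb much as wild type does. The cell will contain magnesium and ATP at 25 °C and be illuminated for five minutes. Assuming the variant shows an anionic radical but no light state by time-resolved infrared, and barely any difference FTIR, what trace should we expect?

Any prediction would extrapolate from one flash to minutes of exposure, supported by a measurement that sees only what light alters. Slow relaxation allows even very poor conversion to mount up over time, while anything running all along is invisible in a difference.

In your cell, the lamp may build up signaling cyclase, and some may be working before you turn it on. With ATP present, reaction heat could then contribute to your supposed lamp baseline. Subtracting that trace would make wild type seem less active than it is.

You may get lamp heating alone, but those spectra can't promise it. Such a variant can be inactive, or can turn over at around half the wild-type maximum with similar kcat/KM. Accumulation and dark pre-activation probably account for this, although neither has been quantified.

Before relying on it, record its visible spectrum under sustained light, and take a red shift of just a few nanometres as a warning. Shift or no shift, measure pyrophosphate formation after five minutes lit and five minutes dark, at your ATP concentration, quenching before you add detection reagents. If either sample makes product, obtain your heating baseline without ATP.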